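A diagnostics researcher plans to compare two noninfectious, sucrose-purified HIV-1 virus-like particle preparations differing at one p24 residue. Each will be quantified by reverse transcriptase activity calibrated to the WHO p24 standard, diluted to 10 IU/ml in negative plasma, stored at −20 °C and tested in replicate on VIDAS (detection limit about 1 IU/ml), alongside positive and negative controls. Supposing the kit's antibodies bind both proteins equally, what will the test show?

Both preparations should test clearly positive, with similar p24 signals across replicates. The positive control should react and the negative plasma should not.

VIDAS captures p24 with antibodies and generates fluorescence according to how much is bound. If the antibodies bind both variants equally, the substitution gives no reason for different signals, and 10 IU/ml is about ten times the detection limit.

The inputs are matched by reverse transcriptase activity, which is an indirect measure of p24, so could one sample contain much less antigen than intended? To turn negative, it would need roughly tenfold less p24 per unit of enzyme activity. Both proteins are packaged through Gag and Gag-Pol in a fairly fixed ratio, which one capsid substitution is unlikely to shift that far, and sucrose purification removes most free protein from both preparations. A modest mismatch could move the numerical readings a little, but would leave both well above the cutoff. The plasma and storage conditions are also shared, so the two variants should be detected comparably.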